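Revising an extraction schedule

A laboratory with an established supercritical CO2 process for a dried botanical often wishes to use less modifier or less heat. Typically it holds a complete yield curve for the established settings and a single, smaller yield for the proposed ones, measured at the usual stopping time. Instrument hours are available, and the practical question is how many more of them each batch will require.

It is tempting to hold the extractable amount fixed and adjust only the rate. Weaker conditions can also lower the plateau, however, and that calculation then overpredicts recovery. In other cases extraction continues after the stronger condition has finished and nearly closes the gap. Reports disagree, so each material must be tested.

Take timed fractions under both conditions for at least twice the normal duration. Express cumulative yield Y per gram of feed, without normalizing to the endpoint, and plot it against F = flow × time / feed mass. Fit Y = A × (1 − exp(−kF)) to each series independently. The plateau A may be shared only if the curves converge.

The relative yield of an extended run equals the equal-time yield ratio multiplied by the gain along the weaker condition's own curve. Doubling the time adds roughly a tenth once that curve is flat, but may add far more while it is rising.

Prefer settings with a high plateau, and economize by stopping when the curve levels off.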